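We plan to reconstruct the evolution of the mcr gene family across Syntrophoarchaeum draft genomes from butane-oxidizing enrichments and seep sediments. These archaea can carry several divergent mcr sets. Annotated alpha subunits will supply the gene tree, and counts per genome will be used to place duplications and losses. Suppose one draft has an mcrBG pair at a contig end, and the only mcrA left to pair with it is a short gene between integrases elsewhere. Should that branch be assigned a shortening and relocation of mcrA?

The answer follows from how a genome becomes a gene count.

Assembly turns the chromosome into contigs, and annotation reports some of their sequence as genes. The number of loci in the assembly is therefore the number of distinct annotated loci plus the number present only as unannotated DNA. Counting proteins sets the second term to zero. That fails in several ANME-1 drafts, which list a truncated, integrase-flanked mcrA and omit a fragment beside mcrBG. If the same holds in this Syntrophoarchaeum, an extra copy would be misread as one gene that shrank and moved.

The first step is thus to identify where the second term might matter. Compare the short gene's length with complete homologs, and check its flanks for XerC/XerD-type integrases.

The second and decisive step is to measure that term. An operon copy would be expected beside its partners, so extract the raw DNA from mcrBG to the contig end. Search it in six translated frames against full-length McrA, including a reference for each divergent paralog.

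The third step follows from what a break does. Cutting one gene yields complementary pieces, each at a contig end. Two loci can yield the same portion of the gene twice, with different neighbors. Align the fragment and the short gene to one reference, where they span positions a to b and c to d. Their overlap is min(b, d) − max(a, c) + 1. A substantial positive value, with different flanks, supports two loci.

Finally, the report must match what a fragment can show. Two loci are most plausibly a full-length operon copy and a separate truncated one, unless the bin mixes related strains. Too little sequence leaves the count unresolved, and long reads or PCR across the gap are worth trying if an inferred event rests on it.

Assign no event to this branch before the search. If it supports two loci, enter both provisionally and treat the short gene as a separate tip. If it cannot decide, code the count as missing.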